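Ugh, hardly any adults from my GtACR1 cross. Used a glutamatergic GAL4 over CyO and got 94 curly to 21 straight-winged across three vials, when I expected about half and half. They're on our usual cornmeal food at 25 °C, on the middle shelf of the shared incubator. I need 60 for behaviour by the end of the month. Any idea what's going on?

My best bet is that incubator light is activating GtACR1 during development. Glutamatergic drivers include motor neurons, so the straight-winged class could struggle to feed or eclose. Even without added retinal, cornmeal food can supply enough precursor for some activity. Wrap the vials in foil or use a ventilated, lightproof box, and save the retinal for adults.

Next most likely is toxicity from strong expression regardless of light. Rearing at 18 to 20 °C weakens GAL4, though development takes up to twice as long. Less likely, the driver chromosome itself reduces viability, which would call for a different driver.

To tell these apart, set up wrapped and unwrapped vials side by side, plus the driver crossed to wild type. Rescue in darkness points to light, a shortage in both GtACR1 groups suggests toxicity, and a shortage in the wild-type cross implicates the driver. Keep scoring the old vials too, as the missing flies may be late, and look for dead pupae.

Given the deadline, start about 15 dark vials at 25 °C now, or 25 if you need one sex, and flip the parents every two or three days. Even at seven usable flies per vial, that covers you, with adults from day ten and time needed afterwards for three days on retinal. If darkness doesn't help, add tub-GAL80ts for future crosses to restrict expression to adults.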